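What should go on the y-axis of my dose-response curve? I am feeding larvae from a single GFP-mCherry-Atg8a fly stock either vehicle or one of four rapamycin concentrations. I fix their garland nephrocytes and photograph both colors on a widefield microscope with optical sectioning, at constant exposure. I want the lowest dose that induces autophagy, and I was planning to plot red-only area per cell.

Your signal is the reporter left over after degradation, which seems very fast in nephrocytes. Induction drains GFP without producing big, scorable vesicles, and the remaining mCherry is too irregular to trust.

Plot each animal's mean whole-cell GFP, background-subtracted and divided by the vehicle group's mean. A downward curve suggests increasing autophagy.

Reports from different labs are mixed, so test the direction yourself: Tor RNAi should dim cells, and Atg5 RNAi should brighten them. Rapamycin can also reduce protein synthesis, so check that plain GFP under your driver holds steady.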